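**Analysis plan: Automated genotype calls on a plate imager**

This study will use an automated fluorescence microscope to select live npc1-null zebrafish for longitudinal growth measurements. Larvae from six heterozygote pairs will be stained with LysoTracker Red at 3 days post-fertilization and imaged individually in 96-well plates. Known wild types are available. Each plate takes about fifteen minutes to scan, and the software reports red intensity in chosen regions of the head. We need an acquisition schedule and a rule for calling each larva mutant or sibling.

Calls will rest on the signal remaining after two hours without dye. An immediate scan would mostly measure uptake, which is only slightly higher in mutants. With siblings three times as numerous, a cutoff on those images would admit many of them. Waiting lets sibling olfactory placodes fade while mutant placodes stay bright.

1. We will rinse larvae twice and stain for one hour in darkness with 1 µM LysoTracker Red DND-99. Every batch will include wild types.
2. After three rinses, **larvae will spend two hours in dye-free egg water**, dark and at 28.5°C. Batches will be staggered so that each reaches the imager after the same interval.
3. We will anesthetize each batch in 0.16 mg/ml tricaine and inspect its wild types. If their placodes have not faded, the batch will return to fresh water for longer.
4. We will measure background-subtracted intensity in the paired placodes, in front of the eyes, using fixed settings. Larvae clearly above the faded wild-type range will be called mutant. All will be rinsed after scanning.
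5. We will compare the positive fraction with the expected quarter. A large excess will prompt a check for incomplete washout.

Evidence for this approach is limited to one null allele, and the best interval is not well established. Before the main study, we will therefore image a pilot batch at one, two and three hours, then genotype both bright and dim larvae. At each time we will calculate two quantities:

- Purity is the number of true mutants selected divided by all larvae selected.
- Recovery is the number of true mutants selected divided by all mutants present.

We will use these to fix the interval and cutoff. Dim larvae will be recorded simply as siblings, because the stain is not known to distinguish heterozygotes from wild types.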